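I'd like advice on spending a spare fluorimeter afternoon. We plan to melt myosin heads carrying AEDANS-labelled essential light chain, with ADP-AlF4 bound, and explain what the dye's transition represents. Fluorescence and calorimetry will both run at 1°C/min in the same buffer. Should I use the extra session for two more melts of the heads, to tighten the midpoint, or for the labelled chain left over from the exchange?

The usual concern would be that irreversible melts can't be compared between instruments, but your matched heating rates and buffer deal with that.

I am more interested in the fact that your label is on a piece that can come off. An environment-sensitive probe tells you only how its new surroundings differ from its old ones. When its carrier detaches, those new surroundings are supplied by the carrier itself, and nothing requires them to be wetter.

In your system they seem to be less polar. The evidence is sparse, but the labelled chain peaks at about 491 nm on the head and about 486 nm off it. If you expected release to shift the emission red, you would take a blue step for burial in unfolded or aggregated heads, and discard the likeliest explanation. Extra melts would give that misreading a more precise temperature.

So spend the afternoon on the leftover chain. A blue step most likely reports its release as the regulatory domain melts, and you need the free chain's signal to judge that. First take unheated spectra of free and bound chain in the same buffer, exciting at 365 nm. Then heat the free chain at 1°C/min and follow I450/I535, just as for the heads. If the two unheated spectra match, release alone cannot explain a step. If the free chain is bluer and its ratio stays flat, while the heads step towards it, assign the transition to probable release.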